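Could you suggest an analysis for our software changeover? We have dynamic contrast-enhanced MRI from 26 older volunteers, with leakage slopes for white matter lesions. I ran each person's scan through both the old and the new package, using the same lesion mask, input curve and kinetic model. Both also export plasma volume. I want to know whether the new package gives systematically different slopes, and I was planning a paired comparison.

Your paired comparison is right. Patlak slopes combine permeability and vessel surface, so comparing different tissues calls for reporting plasma volume and contrasts with and without it as a covariate. Even then, a vanished difference cannot exclude leakier vessels, because volume is not surface. Labs disagree on lesion plasma volume, so check yours before any such comparison.

Here, each pair shares one scan and one mask, so the vessels are identical. Subtract old slopes from new, report the mean difference with its confidence interval, and plot differences against pair means.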